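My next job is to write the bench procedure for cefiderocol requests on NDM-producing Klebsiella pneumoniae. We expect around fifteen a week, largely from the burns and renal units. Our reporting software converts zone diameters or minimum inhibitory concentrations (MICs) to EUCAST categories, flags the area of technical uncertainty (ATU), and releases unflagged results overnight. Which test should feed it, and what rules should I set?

Automatic release treats the absence of a warning as proof of reliability. Yet a warning band covers only the errors expected when it was drawn. With a different population or different materials, wrong answers can land beyond it and go out unquestioned.

If I feed the software zones, that is my exposure. In metallo-β-lactamase-producing Enterobacterales, cefiderocol discs can read resistant when the MIC is susceptible. MICs close to the breakpoint probably contribute, along with the make of disc and the agar, since the drug's entry depends on iron. A clinician would see a final resistant report in the morning and might choose a more toxic treatment.

The rule has to recognise that zones below the ATU are not dependable evidence of resistance. I can screen with 30 µg discs, but only susceptible zones outside the ATU may be released. Everything else will show as pending, stay out of the antibiogram export, and trigger microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. I'll specify 5 × 10⁵ CFU/mL, 35 ± 1°C and 18 ± 2 hours, with susceptibility at ≤2 mg/L under the current table. If most discs end up needing confirmation, I'll make broth the first test and save the patients a day.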